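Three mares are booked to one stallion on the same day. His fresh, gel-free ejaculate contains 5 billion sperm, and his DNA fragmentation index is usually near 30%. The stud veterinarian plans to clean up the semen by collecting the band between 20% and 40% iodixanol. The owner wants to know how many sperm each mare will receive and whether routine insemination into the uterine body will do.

**1. Can doses be calculated from the planned band?**

That count would overstate the useful sperm. Dead and fragmented cells also stop on 40% iodixanol, leaving fragmentation largely unchanged. The dividing density is about 30% (1.163 g/ml), in which most intact sperm rise and damaged ones sink.

**2. Which fraction should be counted instead?**

Extend the semen 1:1 with warm extender, then mix 1:1 with 60% iodixanol. In each 15 ml tube, place 2 ml of this between 2 ml of 40% below and 2 ml of 20% above. Spin at 1,000 × g for 20 minutes at room temperature. Discard the surface band, collect the 20%/30% interface, and confirm its fragmentation and viability.

**3. What does that mean for the mares?**

With this much damage, expect to keep roughly a fifth. That gives 5 billion × 0.2 ÷ 3, or about 330 million sperm each, before allowing for motility. Low-dose deep intrauterine insemination may be needed. Whole-ejaculate processing and pregnancy rates are untested, so measure recovery on a practice collection before promising doses.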